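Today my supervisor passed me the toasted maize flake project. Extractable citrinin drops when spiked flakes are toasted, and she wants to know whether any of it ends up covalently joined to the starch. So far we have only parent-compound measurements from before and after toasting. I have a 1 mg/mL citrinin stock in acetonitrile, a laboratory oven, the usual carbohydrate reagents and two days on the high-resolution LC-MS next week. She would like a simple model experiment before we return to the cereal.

My most important choice is the carbohydrate. Methyl glucoside would spare me a digestion, but for unknown reasons it can consume citrinin while giving only traces of conjugates at best. An empty chromatogram would exclude nothing, and parent loss would not measure binding. I will use real starch and cut it up afterwards.

1. I will combine 100 mg soluble starch, 100 µL water and 200 µL stock in triplicate, and prepare starch-only and citrinin-only vials.
2. After overnight evaporation, I will heat them uncapped for 60 minutes at 140 °C.
3. Each gets 2 mL water and 100 µL heat-stable α-amylase, then 30 minutes at 95 °C with occasional shaking.
4. Once they cool, I will mix 200 µL supernatant with 800 µL acetonitrile and spin at 15,000 g for 10 minutes.
5. I will dilute with water to 40% acetonitrile and run reversed-phase LC with positive electrospray.

The other decisive choice is the mass list. Searching for the intact ester would miss nearly everything, so I must calculate citrinin + sugar − H₂O − CO₂. That gives [M+H]⁺ at 369.1544 for glucose, 531.2072 for the disaccharide and, less securely, 693.2600 for the trisaccharide. Further dehydration of the glucose product gives 351.1438, which should be weaker than 369 in digests. I expect several isomers.

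I will keep peaks that fall within 5 ppm, elute ahead of citrinin, exceed twice the digested starch blank and are missing from citrinin heated alone. A fragment at 207.102 will support them. My positive control is 20 µg citrinin heated dry with 200 µg glucose for 10 minutes at 160 °C, where 351 should dominate. Substituting ¹³C₆-glucose should move the products up by 6.020 Da.

Those checks matter because the evidence is limited to spiked materials, without NMR confirmation. Amounts calibrated against citrinin will be semiquantitative and probably low, and they will tell me nothing about toxicity.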